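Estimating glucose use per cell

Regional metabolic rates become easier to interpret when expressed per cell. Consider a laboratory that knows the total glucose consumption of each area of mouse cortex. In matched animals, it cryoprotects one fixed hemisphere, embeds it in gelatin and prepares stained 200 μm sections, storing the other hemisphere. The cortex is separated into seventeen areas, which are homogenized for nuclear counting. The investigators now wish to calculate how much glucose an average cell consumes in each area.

The quotient depends on how completely the nuclei were recovered. Counts from sectioned, microdissected cortex can fall about 25-30% below those from intact tissue, which would raise apparent consumption per cell by roughly 40%. The deficit can occur with unwashed suspensions, consistent aliquots and every visible fragment collected. Blade damage explains little of it, and accumulated handling losses are the probable cause. Recovery must therefore be measured across the entire preparation.

Begin with the stored hemisphere. Remove its cortex whole, homogenize it and count the nuclei. Its outer boundaries and the inclusion or exclusion of white matter must match the sectioned side, since the calculation treats any difference as a matter of recovery.

On the sectioned side, pool the pieces by area and homogenize each pool in a known volume, such as 500 μl containing DAPI. Sample directly from the homogenizer, and multiply concentration by volume. Then calculate for each animal:

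F = intact cortical count / sum of area counts

Corrected area count = F × raw area count

Average the corrected counts across animals, and divide each area's glucose consumption by its corrected mean. Present the raw counts and factors as well.

Two checks are informative: the factors should be similar among animals, and intact totals should resemble independent counts of identically defined cortex. Agreement between corrected sums and intact totals is merely arithmetic. The procedure assumes that the hemispheres are symmetric and that all areas and cell types lose the same proportion. It changes absolute consumption per cell while preserving the ratios between areas.

Where no intact hemisphere survives, a preparation like this one can be corrected by about 1.4, declared as a borrowed estimate. Because the supporting evidence is limited, propagate a range of at least 1.25-1.6 and calibrate on paired hemispheres when possible. Other section thicknesses, larger brains and coarser dissections require fresh calibration. The factor does not apply to stereology or to tissue homogenized whole.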